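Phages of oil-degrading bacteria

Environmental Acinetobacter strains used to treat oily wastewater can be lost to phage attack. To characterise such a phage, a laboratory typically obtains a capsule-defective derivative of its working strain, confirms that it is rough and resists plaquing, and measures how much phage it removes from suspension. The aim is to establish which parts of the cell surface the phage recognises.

An adsorption assay counts binding to everything on the cell, including any polysaccharide a mutation leaves behind. Rough, resistant cells can retain large polymer, even after loss of the initiating transferase (WcaJ in many Klebsiella). They may bind most phage within an hour while similar mutants bind very little, so relying on one mutant can greatly exaggerate capsule-independent attachment.

1. Assemble the wild type and at least two different capsule mutants. Add a spontaneous rough, resistant isolate if available.
2. Extract about 10⁹ CFU of each with hot phenol and water. Clear protein and nucleic acid, ethanol-precipitate, ultracentrifuge to remove lipopolysaccharide (LPS), and dialyse.
3. Separate the extracts by 12% SDS-PAGE and stain with alcian blue. Look especially for material near the top of the gel. Totals can mislead because LPS may rise as capsule falls. Examine LPS separately by silver staining.
4. Follow adsorption at equal cell densities through 60 minutes, including a 10-minute sample. End productive infections before progeny appear. Calculate percent adsorbed as 100 × (1 − free titre / time-matched cell-free titre).
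5. Record spots and individual plaques separately. Haze without plaques may reflect enzyme activity, and missing plaques do not prove failed attachment.
6. Complement the mutations and measure neighbouring gene expression, since one deletion can depress other transferases.

The decisive step is reading the gel beside the time courses. Rising adsorption confined to mutants with large polymer implicates residual polysaccharide. If a mutant barely binds despite keeping LPS and candidate proteins, those alone are probably insufficient. Binding without detectable polymer makes another receptor worth testing in double mutants. If no gel is available, report the adsorption and leave residual capsule open as an explanation.

The evidence comes from Klebsiella and is limited, correlational and mixed, so verify the pattern in your isolate. Because alcian blue also stains other polymers, establish identity with capsule antiserum or a specific depolymerase.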